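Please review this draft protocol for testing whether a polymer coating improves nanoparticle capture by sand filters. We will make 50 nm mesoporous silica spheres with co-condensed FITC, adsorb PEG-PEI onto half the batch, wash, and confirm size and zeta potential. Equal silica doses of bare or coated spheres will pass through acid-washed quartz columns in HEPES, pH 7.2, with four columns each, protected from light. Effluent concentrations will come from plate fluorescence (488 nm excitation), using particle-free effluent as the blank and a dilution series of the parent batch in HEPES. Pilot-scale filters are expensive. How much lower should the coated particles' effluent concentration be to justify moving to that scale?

Any threshold depends on fluorescence reporting concentration equally well in both arms, so I'll start there. Light protection deals with bleaching, particle-free effluent covers background from the sand, and co-condensation limits dye leakage. Mesoporous silica can slowly dissolve, but I'd expect that to be secondary if the runs are short and the suspensions fresh. Four columns per arm should resolve an effect large enough to be worth scaling.

That leaves the standard curve. Using the parent batch works if a microgram of silica is equally bright before and after coating. Fluorescein, however, has a pKa near 6.4, and its dianion is much brighter than its protonated forms. HEPES holds the bulk solution at 7.2, but the dye sits in porous silica and responds to its local environment. Bare silica is negative and concentrates protons near its surface, while cationic PEI changes that potential and can favour the bright dianion. Amines can also quench the dye, and the extra washing may remove some. I can't predict the net direction, and neither size nor zeta potential measures it.

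Could this be large enough to matter? If coating halved the brightness, identical breakthrough would read as a 50% lower effluent concentration. If it doubled the brightness, a real halving would disappear. All four columns would share the error, so tight replicates would offer no reassurance. Positively charged particles may well stick better to negative quartz, but that makes a spurious improvement easier to believe, and the spending decision depends on its size.

I would therefore read each arm against a dilution series of its own influent, prepared in particle-free effluent and held for the duration of the run. Comparing the fraction of each dose that passes through then cancels the brightness difference, for the cost of a few wells.

As drafted, I wouldn't attach a pilot decision to any percentage reduction, because the risk of mistaking altered fluorescence for capture is substantial. With that calibration fixed, I'd scale up if the confidence interval for the improvement clears the gain needed to pay for the coating.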